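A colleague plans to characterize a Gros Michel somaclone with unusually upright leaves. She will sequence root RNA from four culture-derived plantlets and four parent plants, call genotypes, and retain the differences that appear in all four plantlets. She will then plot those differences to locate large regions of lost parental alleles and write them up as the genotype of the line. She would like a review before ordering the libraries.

The sequencing design is suitable, but the filter should change. It treats any disagreement between plantlets as error. In a banana line from tissue culture, plantlets can really carry different megabase-scale losses, and tissues within one plant can differ too. Even a loss in about nine tenths of the plants vanishes if one sequenced root retains the alleles. Some banana lines do give matching replicates, but she cannot know beforehand that hers will.

The essential revision is to make a separate parent comparison for each plantlet. She should choose sites at which all four parent plants are heterozygous, with depth exceeding 10 and more than five reads supporting each called allele. She should then draw four sets of chromosome plots showing where those sites become homozygous. A cluster through neighboring genes counts even when it occurs in just one set. A single shallow site amid normal parental ratios can be discarded.

For a control, each parent sample should be compared with the remaining three. Clusters that stand above this background go forward to genomic DNA, since RNA cannot distinguish a missing allele from a silenced one.

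The write-up also needs to say how widespread each loss is, which four plantlets cannot settle. The advised scheme, whose merits relative to other schemes are unmeasured, starts with root DNA from about 50 plantlets. It adds three leaves, one stem, one rhizome and three roots from each of three plants, alongside equivalent parent samples. An allele can be virtually gone from roots yet persist at a lower level in leaves and stems, so roots alone could make a chimera look uniformly changed.

Her original filter remains right for point markers to identify the somaclone, with validation in independent plants. She should order the libraries as planned, analyze each plantlet separately, and reserve plants now for the DNA work.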